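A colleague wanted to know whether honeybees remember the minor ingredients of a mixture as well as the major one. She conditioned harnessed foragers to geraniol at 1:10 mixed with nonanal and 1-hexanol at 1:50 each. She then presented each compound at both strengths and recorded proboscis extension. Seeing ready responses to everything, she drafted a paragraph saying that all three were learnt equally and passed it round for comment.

The conclusion does not yet follow. Extension is all or nothing, and a concentrated odour can release it even from a weak memory. Presenting the compounds at matching strengths was sensible, but all three may still have been at the ceiling.

The main repair is to repeat the experiment with every compound also at 1:500, a tenth of the lowest training concentration. Differences have more room to appear there. She should first verify in other bees that each is learnable and distinguishable at that level. Support for the tenfold margin is narrow, so a pilot should decide whether to dilute further or, if all responses vanish, less.

She should train at least 30 bees and work upwards through the dilutions, randomising compounds within each and rewarding the mixture for 0.5–1 second between tests. Cochran's Q and nine McNemar comparisons with the mixture, each at 0.0056, should accompany the proportions.

Finally, she should rotate the major ingredient across groups and add an equal mixture. If concentration drives learning, the advantage will move with the major ingredient.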